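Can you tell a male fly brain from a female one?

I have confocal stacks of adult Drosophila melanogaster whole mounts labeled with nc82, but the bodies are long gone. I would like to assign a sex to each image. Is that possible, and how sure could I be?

With practice and good staining, you can be right almost every time using raw slices. Look first for three protocerebral features enlarged in males: the ring around the mushroom body peduncle, the arch above the central complex, and the lateral junction joining them. Then check for a larger pars intercerebralis region at the dorsal midline. Together these are roughly 40% bigger in males, while the better-known antennal lobe glomeruli separate the sexes less cleanly. Learn from labeled brains at matching depths, then test yourself blind on new ones, since this accuracy rests on one laboratory's experience.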